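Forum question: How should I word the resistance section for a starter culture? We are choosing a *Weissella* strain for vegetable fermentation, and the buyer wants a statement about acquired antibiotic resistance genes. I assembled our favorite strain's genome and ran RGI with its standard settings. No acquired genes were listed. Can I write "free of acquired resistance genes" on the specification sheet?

That run cannot support the claim. RGI hides matches below CARD's bitscore cutoffs, which can reject even a complete, 99%-identical gene, as with floR in *Flavobacterium psychrophilum*. Whether this affects your strain needs checking. Rerun with `--include_loose` and inspect hits with at least 80% identity and 80–120% of reference length, confirming that most of the reference aligns. Treat those limits as unvalidated starting points. Cross-check with ResFinder, keeping imperfect matches, and align anything disputed. If nothing holds up, write "not detected" and give your versions and thresholds.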